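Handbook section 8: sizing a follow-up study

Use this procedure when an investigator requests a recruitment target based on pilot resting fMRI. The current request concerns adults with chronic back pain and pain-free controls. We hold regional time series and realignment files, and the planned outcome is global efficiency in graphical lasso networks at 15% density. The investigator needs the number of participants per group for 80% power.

1. Remove drift, white matter, cerebrospinal fluid and 24 motion terms. Treat this as partial cleaning: uncomfortable participants may shift more, biasing the pilot difference that sets recruitment.

2. Before estimating networks, fit region = a + b·(global signal) + residual, and keep the residuals. This step matters most, because graphical lasso carries motion effects at around 5–25% density and sheds most of them only in denser graphs. Prior regression reduces those effects. Listing the global signal among the nodes leaves them in place.

3. Build networks with and without step 2, tuning individual penalties to 15%, because global regression can also distort group contrasts.

4. Correlate efficiency with mean framewise displacement in each version, and compare by paired bootstrap. Evidence beyond young adults is lacking, so this check is required.

5. Fit efficiency ~ group + mean displacement + mean pairwise correlation to limit leftover artifact. Adjustment may also absorb real pain effects.

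6. Using group coefficient Δ and residual standard deviation s, start from n ≈ 16s²/Δ² per group for two-sided 5% significance. Allow more if group and motion correlate, and report both versions' targets.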